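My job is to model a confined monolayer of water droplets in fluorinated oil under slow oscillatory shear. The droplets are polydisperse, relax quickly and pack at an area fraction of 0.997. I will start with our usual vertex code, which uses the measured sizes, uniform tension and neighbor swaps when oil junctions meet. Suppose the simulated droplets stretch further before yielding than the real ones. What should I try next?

One ingredient is an assumption about how an event ends: the code follows a smooth approach all the way to a geometric limit. Unhurried loading makes that seem safe, but individual contacts can still fail abruptly. If mine do, the code holds on to them too long and stores too much elongation. I could end up adding adhesion or adjusting tensions to hide a faulty swap rule.

In dense oil-in-water monolayers, contacts can collapse with roughly one junction width still flat, even between non-adhesive droplets. With the mechanism unknown, I can only suspect the same when the liquids are reversed.

I will first confirm the area fraction φ at the droplets' equator, since packing strongly affects yielding. Next I will follow many shrinking contacts at different frame rates and shear rates, noting the junction center separation where any rapid collapse starts.

Then I will scan the cutoff ℓ = α√((1−φ)/ρ), where ρ is droplets per area. Touching junctions give α ≈ 2.0, while about 4.4 suits the oil-in-water case, though that is model dependent. Scanning from 2 to 5 keeps ℓ√ρ below 0.3, beyond which these simulations become unreliable. I will fit α to the measured yield elongation and check the resulting cutoff against the images.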